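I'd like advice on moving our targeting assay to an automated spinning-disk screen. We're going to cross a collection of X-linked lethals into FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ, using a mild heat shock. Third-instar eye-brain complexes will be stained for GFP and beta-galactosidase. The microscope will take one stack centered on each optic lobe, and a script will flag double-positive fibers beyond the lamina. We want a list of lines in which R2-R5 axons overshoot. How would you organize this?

The most important change is to make the script start from cell bodies. In your genotype, Bolwig's nerve, the larval optic nerve, stains for GFP despite Tub-Gal80. It also carries Ro-tau-lacZ and continues beyond the lamina, so your present rule would report one false overshoot per lobe, even in normal lines.

1. Before screening, stain several unshocked larvae of the complete genotype with anti-GFP alone. If just the nerve appears, go ahead. If nothing appears, make sure that the nerve survived dissection and that shocked siblings have labeled clones, and then go ahead. Scattered green disc cells should make you suspect leaky FLP. If every photoreceptor is green, verify that the stock carries Gal80.

2. Tile the acquisition to include the eye disc, optic stalk and lobe. A stack of the lobe alone omits the cell bodies that you need.

3. Annotate the nerve first and remove it from all counts. It arrives from near the mouth hooks, crosses the eye-antennal disc without any cell bodies there, and follows the stalk into the brain. Do not let your quality filter reject these samples, because a green nerve does not mean that Gal80 has failed generally.

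4. Seed traces at GFP-positive cell bodies in the disc, and accept only axons continuously connected to them. Leave untraceable fibers unscored.

5. Use beta-galactosidase to identify R2-R5 among the accepted axons. Add a stain for nuclear Senseless if you also want to identify R8.

6. Run wild-type clones through the identical pipeline. A few R2-R5 axons near the nerve normally continue into the medulla, so you need that baseline.

If the schedule leaves no room for step 1, assume that the nerve may be labeled and follow the remaining steps. Call a line a hit when its fraction of traced R2-R5 axons passing the lamina clearly exceeds the wild-type fraction.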